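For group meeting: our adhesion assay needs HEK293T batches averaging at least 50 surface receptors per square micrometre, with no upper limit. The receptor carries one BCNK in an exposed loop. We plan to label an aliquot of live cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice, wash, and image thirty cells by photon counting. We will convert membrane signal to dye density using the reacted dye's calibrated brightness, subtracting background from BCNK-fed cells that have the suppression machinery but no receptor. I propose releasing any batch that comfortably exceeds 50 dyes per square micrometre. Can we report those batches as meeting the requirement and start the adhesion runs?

What would I normally expect here? Each receptor carries at most one dye, and five minutes on ice may leave many unlabelled. So dye density should understate receptor density. That would spoil an exact measurement, but you only need to clear a minimum.

Could a batch pass while really falling short? I would need a source of extra signal. The strongest candidate is BCNK outside your receptor, either lingering free or inserted at natural amber stops. But your control cells have both BCNK and the suppression machinery, so subtraction should remove most of that, along with dye sticking. Could I be counting internal receptors? That seems unlikely, since Alexa568 is charged and crosses intact membranes poorly, and the cold suppresses endocytosis.

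What about brightness? Tetrazine can quench the dye until it reacts, so calibrating on unreacted dye would inflate the count. You use the reacted form, which settles that. Bleaching and missed photons push the count down. Truncated receptors never received BCNK, so they add no signal.

Does anything else push upward? Membrane folds can pack extra surface into a pixel, but a comfortable margin makes that a smaller worry. Transfection can also be uneven, and thirty cells chosen for their glow would flatter the batch. That is a matter of how you pick them, and I see no hidden flaw in the chemistry.

So yes, I am fairly confident that you can release those batches and start the adhesion runs. Choose the thirty cells without looking at their fluorescence, and report the density as a lower bound that meets the requirement.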